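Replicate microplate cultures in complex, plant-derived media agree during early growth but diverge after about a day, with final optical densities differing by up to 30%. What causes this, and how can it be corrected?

The likeliest cause is uneven evaporation, especially if the outlying wells lie near the edge. Water loss accumulates slowly, concentrating the medium and changing the meniscus, so it often becomes obvious only after a day. Map the final ODs by position, then shake the plate thoroughly and reread it. These two checks separate most of the causes, listed here in order of likelihood.

1. Evaporation gives an edge or corner pattern with visibly lower volumes. Fill the perimeter wells and any moat with sterile water, use the inner 60 wells at 150 to 200 µL, and use a humidity cassette or seal. Weighing the plate before and after shows the overall loss.

2. Settling or clumping gives jagged curves and differences that shrink after resuspension. Shake continuously or for 30 to 60 seconds before each reading, and read several points per well if possible.

3. Uneven oxygen supply matters once cultures are dense, particularly when they switch from sugar to respiring ethanol or other products. Suspect it if curves separate at that transition and the differences survive mixing. Use a uniformly applied breathable membrane, a smaller volume and faster shaking.

4. Precipitation or darkening of the medium shows up as drift in uninoculated wells. Set the pH, let the medium stand overnight, then centrifuge and filter it. Include blanks for every medium concentration and subtract them at each time point.

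5. Condensation or bubbles cause abrupt jumps. Prewarm the plate and keep the lid 1 to 2 °C warmer than the base if the reader allows.

For the next run, randomize replicate positions so that any remaining gradient cannot masquerade as a treatment effect. Check the endpoints by mixing each well and reading a dilution, allowing for lost volume. If those agree, the problem was optical.

Early growth rates and lag times from the existing runs should still be usable. If final yield is the main result and the scatter persists, measure it in shake flasks by washed-cell OD or dry weight.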